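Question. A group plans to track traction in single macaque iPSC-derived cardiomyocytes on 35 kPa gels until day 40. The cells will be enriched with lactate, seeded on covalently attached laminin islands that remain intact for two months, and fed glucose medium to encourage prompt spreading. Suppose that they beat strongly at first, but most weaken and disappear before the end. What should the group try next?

Model answer. Disappearing cells usually suggest a failing coating, but these islands outlast the experiment. Attention should turn to any choice justified by an immediate benefit and then left in place for weeks. Conditions can change rank with time, so a flourishing start does not clear them of causing a poor finish.

The medium, selected for spreading, is such a choice. In human cells, going back to glucose can produce greater size and force on day 20, followed by earlier weakening and death, especially on stiff gels. If macaque cells behave likewise, the group could wrongly decide that they cannot tolerate 35 kPa.

Human cardiomyocytes can instead remain in lactate purification medium from replating to day 40, without recovering in glucose. That finding is not consistent across laboratories, and extending it to macaques needs a test. The group should split one enriched batch between glucose medium and glucose-free RPMI 1640 containing glutamine, B27 with insulin and 4 mM sodium DL-lactate. They should feed every second day, measure force and retention on days 20, 30 and 40, and choose only after the last measurement.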